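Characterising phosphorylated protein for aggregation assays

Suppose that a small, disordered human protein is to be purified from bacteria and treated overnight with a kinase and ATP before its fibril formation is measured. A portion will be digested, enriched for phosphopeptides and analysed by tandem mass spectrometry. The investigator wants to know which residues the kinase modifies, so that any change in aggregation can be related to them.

Identifying a phosphosite does not show that the added kinase made it. Bacterially expressed substrates can give sites with ATP alone, often too sporadically for one control to catch. Because findings differ among laboratories, test each preparation in at least three reactions with kinase and three without, all containing ATP and all digested, enriched and measured alike. If the controls are clean, assign reproducible sites to the kinase preparation. If they contain sites, try first to accept only those whose normalised peak areas consistently exceed the controls by more than replicate scatter, and call the others possible targets.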